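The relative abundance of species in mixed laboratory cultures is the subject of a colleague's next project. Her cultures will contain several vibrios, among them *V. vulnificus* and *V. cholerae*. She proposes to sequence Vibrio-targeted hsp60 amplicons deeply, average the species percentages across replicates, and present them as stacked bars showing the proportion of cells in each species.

The marker is a good choice for distinguishing species, but the bars would misstate their abundance. In cultured mixtures, a tenth of the cells becomes a little over a fifth of the reads for both *V. vulnificus* and *V. cholerae*, while some relatives fall severalfold short. Depth and averaging only make those distorted values more precise.

The essential addition is a replicated set of balanced and skewed mixtures of counted cells, handled just like her samples. The pattern is established for one protocol, and comparing reads with counts will show what hers does. Dividing by two is no substitute, because the duplicate hsp60 in these species is an unconfirmed and at most partial explanation.

Should the gap matter, she can try dividing sample shares by each species' read-to-cell share ratio from the balanced mixture, then normalizing to one. The skewed mixtures will test whether those relative efficiencies hold as composition changes.

Without that support, she should label the axis "Share of hsp60 reads" and identify both species as possible overestimates in the caption.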